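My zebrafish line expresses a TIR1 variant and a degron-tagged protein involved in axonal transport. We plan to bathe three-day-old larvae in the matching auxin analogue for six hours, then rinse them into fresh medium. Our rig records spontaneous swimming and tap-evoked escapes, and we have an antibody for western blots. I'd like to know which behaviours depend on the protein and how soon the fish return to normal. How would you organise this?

The natural first attempt is to take the rinse as the moment of maximum effect and express later scores as percentage recovery. That breaks down if a behaviour has yet to respond. Neurons may keep working for hours without a transport protein, and the shortage can continue well into fresh medium. Escapes could thus be fading while spontaneous swimming returns, or the reverse.

Start with larvae kept in the compound for a range of times up to about a day. Schedule additions so that all are recorded at the same age and time of day, and locate each behaviour's first decline.

Next, blot samples collected at the rinse and over the following two days. A behaviour with an onset beyond six hours is a candidate for late failure if protein is still low by then.

Record both behaviours at the rinse and on each of those days, however normal they initially appear. Plot them relative to vehicle-treated siblings, because larval behaviour changes quickly.

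The evidence for this pattern is narrow and comes from worms. Rapid protein return on your blots would make it less likely.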